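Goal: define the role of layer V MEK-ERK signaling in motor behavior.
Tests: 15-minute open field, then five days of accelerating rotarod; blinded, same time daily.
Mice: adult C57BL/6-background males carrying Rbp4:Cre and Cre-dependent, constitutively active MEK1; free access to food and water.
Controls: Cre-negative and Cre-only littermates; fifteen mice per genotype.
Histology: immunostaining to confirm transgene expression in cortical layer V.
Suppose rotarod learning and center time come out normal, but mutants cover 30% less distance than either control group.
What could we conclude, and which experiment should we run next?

A 30% drop against both control groups would be hard to blame on Cre alone, and blinding and fixed testing times deal with observer and circadian effects. Normal rotarod learning argues against gross incoordination, while normal center time makes anxiety less likely. That leaves a mouse that can move competently but moves less. Does the cause have to be in layer V?

Rbp4:Cre became a layer V tool through brain mapping and is often paired with locally injected viruses, where the injection supplies much of the specificity. In a genetic cross, that restriction disappears. Any cell that expressed Cre at any age can switch on active MEK1 permanently and pass it to its descendants, provided the transgene's promoter works there.

Where else might that happen? The driver also labels some neurons outside neocortex, including in the dentate gyrus. More troubling, Rbp4 encodes retinol-binding protein, made chiefly in liver and also in fat. A Cre transgene need not copy the native gene's pattern, so peripheral recombination is a risk rather than a certainty. But sustained MEK activity in such tissues could disturb metabolism or drive abnormal growth, and a mildly unwell mouse might explore less while still managing a brief forced task.

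Nothing planned excludes this. Neither control group activates MEK1 anywhere, free feeding does not rule out metabolic disease, and cortical staining shows that expression is present in layer V without showing that it is confined there. Moving straight to corticospinal tracing or recording would assume the location of the cause.

The supportable conclusion is that MEK1 activation in the Rbp4:Cre lineage reduces spontaneous locomotion without detectably impairing rotarod learning. Next, I would map transgene expression in these same mice across the brain, spinal cord and peripheral organs, especially liver and fat, alongside control tissue. If it is essentially confined to layer V, proceed to circuit experiments. If it is substantial elsewhere, withhold the cortical claim until Cre-dependent MEK1 virus, delivered locally to neonatal Rbp4:Cre cortex, reproduces the reduced distance.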